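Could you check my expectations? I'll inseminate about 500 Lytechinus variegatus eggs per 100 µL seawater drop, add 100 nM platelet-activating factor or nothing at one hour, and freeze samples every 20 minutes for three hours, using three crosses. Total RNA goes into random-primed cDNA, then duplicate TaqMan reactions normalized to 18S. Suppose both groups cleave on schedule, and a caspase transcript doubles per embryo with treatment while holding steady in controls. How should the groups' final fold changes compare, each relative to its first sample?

Let's start with what we calculate: caspase RNA divided by 18S in the last sample, over the same ratio in the first. Differences in embryo number and RNA recovery largely cancel, so we recover the change per embryo as long as 18S per embryo holds steady.

Could development move that reference? To erase a doubling, 18S would itself have to double in three hours. A sea urchin egg carries an enormous stock of stable maternal ribosomes, and cleavage divides that stock among more cells without growth. The few nuclei present this early contribute negligible new rRNA by comparison, and there is no reason to expect wholesale degradation in normally dividing embryos. Both groups also cleave on schedule, so any small developmental drift should be shared. Random priming suits this measurement because it copies 18S and is largely insensitive to the changes in poly(A) tail length that follow fertilization.

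The abundance of 18S raises a smaller practical point. If it crosses threshold within the first few cycles, baseline subtraction becomes unreliable, and our whole effect is only one cycle. Ordinary dilution of the cDNA into the assay's linear range handles that, so it doesn't change our prediction.

With the first sample taken before or at the addition of platelet-activating factor, we should expect a final fold change of about 2 in treated embryos and about 1 in controls. At near-ideal amplification efficiency, that is a ΔΔCt of about −1 versus 0, making the treated group's final fold change roughly twice the control's.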